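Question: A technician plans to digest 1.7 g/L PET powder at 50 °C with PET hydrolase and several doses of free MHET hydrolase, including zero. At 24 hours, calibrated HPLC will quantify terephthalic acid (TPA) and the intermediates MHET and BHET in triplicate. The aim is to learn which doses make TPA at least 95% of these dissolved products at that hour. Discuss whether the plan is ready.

Model answer: The plan assesses an inhibitor-removing additive early, when any interference may outweigh a benefit that takes time to develop. Free MHET hydrolase can indeed lower 24-hour conversion even in small amounts, with an intermediate optimum appearing only around 48 hours. Reports are inconsistent, so anyone optimising conversion should check the time course for their own enzymes.

That trap requires an inference about how much plastic dissolves, or about a later harvest. The technician makes neither. The question concerns composition at 24 hours, which is measured directly, and a sample containing 97% TPA passes whether or not more powder remains beneath it. Slowing may well occur without making any verdict wrong.

The plan is ready. Divide moles of TPA by the summed moles of all three products, and report the doses that reach 0.95.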